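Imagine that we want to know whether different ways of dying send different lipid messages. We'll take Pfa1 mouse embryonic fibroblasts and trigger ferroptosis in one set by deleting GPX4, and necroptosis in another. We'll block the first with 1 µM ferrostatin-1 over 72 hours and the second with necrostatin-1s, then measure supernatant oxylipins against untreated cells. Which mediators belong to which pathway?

Before answering, you need more wells. Ferrostatin-1, used this way, lowers prostaglandin release from perfectly healthy Pfa1 cells, so getting back to untreated levels doesn't prove ferroptosis was responsible. We can't assume necrostatin-1s does likewise, so test each inhibitor alone, with cell counts. Wherever a measurable baseline falls, judge rescue against that inhibitor alone.

Next, incubate medium without cells for each harvest time. Living cells consume many of its oxylipins, so either death might raise levels merely by ending consumption. Credit a pathway with net release only above both medium and live-cell supernatant.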